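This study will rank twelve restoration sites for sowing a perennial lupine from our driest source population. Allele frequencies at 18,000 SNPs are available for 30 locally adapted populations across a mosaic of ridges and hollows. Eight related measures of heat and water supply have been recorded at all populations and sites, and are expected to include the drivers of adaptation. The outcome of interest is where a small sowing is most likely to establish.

We will fit eight latent factor mixed models, one per standardized variable, and bind their effect sizes into a SNP-by-variable matrix B. Sites will be ranked by geometric genomic offset, dᵀBᵀBd/L, lowest first, where d contains standardized source-to-site differences and L counts SNPs.

We avoid joint fitting because 30 populations cannot reliably apportion effects among correlated predictors. That noise can harm rankings more than counting shared effects repeatedly does. As this choice lacks field validation, we will report rank stability when each population is omitted, and agreement with environmental distance.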